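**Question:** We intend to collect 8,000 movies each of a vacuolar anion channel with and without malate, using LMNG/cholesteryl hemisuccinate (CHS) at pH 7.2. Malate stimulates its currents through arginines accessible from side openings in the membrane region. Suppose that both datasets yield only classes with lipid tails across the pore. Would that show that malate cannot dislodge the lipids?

**Best answer:** You would be varying the ligand against a background that never changes. When part of that background is abundant, it can set a limit that looks intrinsic to the system. Synaptic vesicles in chloride-depleted gluconate saline can seem unable to finish acidifying, yet they finish when the pH buffer is reduced, probably because it was soaking up their limited protons.

Your apparent limit is the persistent plug, and the untested ingredient is CHS, which builds up in micelles. Its sterol fits such side openings while its succinate engages the arginines. On evidence from a single channel, it probably excludes malate there and preserves plugged states, so you could underestimate what malate does.

Check the maps for sterols whose head groups touch those arginines. Malate density elsewhere in the pore won't clear CHS. Then repurify entirely without it and collect both conditions again. Use asymmetric classification on the pore and side openings, and see whether malate increases the unplugged fraction before invoking a missing membrane or voltage.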